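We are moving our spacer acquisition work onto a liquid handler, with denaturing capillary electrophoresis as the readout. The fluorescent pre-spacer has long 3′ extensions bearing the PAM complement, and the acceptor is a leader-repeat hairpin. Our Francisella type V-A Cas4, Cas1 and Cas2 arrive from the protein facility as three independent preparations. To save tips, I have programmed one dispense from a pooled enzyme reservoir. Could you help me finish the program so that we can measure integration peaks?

Split that dispense in two. In a pooled reservoir, Cas4 meets Cas1 before it meets DNA, and Cas1 can suppress its nuclease activity. The extensions would remain untrimmed, so expect no integration peak. Changing the detector does not change this chemistry.

Have the robot first deliver Cas4 alone, at about 5 µM, to 10 nM pre-spacer in buffer with 10 mM MgCl₂ and 1 mM DTT. Hold the plate at 18 °C for 30 minutes. With fresh tips, deliver Cas1 to 1 µM, Cas2 to 5–10 µM and hairpin to 150 nM. Hold at 30 °C for 30 minutes, then quench with EDTA and proteinase K and desalt for injection.

Spend the first plate varying Cas4 dose and time, and choose a condition giving persistent shorter peaks, because overdigestion removes your substrate. The order effect rests on qualitative gels, so verify it on your instrument with pooled-enzyme, no-Cas4 and pre-trimmed control wells.

If one dispense is essential, ask the facility for a co-expressed, co-purified complex of all three proteins.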